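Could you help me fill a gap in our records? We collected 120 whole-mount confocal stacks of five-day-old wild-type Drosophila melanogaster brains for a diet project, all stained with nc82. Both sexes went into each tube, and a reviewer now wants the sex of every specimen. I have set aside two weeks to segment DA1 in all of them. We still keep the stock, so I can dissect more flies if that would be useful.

You can probably skip the segmentation. Glomerular size may get you only about 85% correct, whereas parts of the protocerebrum are around 40% larger in males, with hardly any overlap. They cut across the traditional compartments, but you can see them in raw slices.

1. Prepare reference brains of known sex, allowing two to three days at 4°C in each of the primary and secondary antibodies.
2. At matching depths, study the ring around the mushroom body peduncle, the arch spanning the dorsal protocerebrum above the central complex, and the lateral junction between them. Each is heavier in males.
3. Add the male-enlarged pars intercerebralis region at the dorsal midline, and keep DA1 as corroboration only.
4. Have someone code a second batch of known brains, and score it blind. This matters because the visual approach has limited independent validation. Expect nearly all your calls to be right. If they are not, check your landmarks, dorsal damage and antibody penetration.
5. Score the 120 stacks with diet concealed, and give the reviewer your blind accuracy alongside the assignments.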